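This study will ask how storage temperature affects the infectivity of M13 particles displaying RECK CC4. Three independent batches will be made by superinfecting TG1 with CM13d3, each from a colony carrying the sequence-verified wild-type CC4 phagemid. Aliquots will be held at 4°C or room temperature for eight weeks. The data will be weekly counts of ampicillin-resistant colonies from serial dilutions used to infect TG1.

Production will follow the standard superinfection protocol. With CM13d3, that protocol lowers titer by several logs for randomized CC4 libraries, which are therefore made by electroporation into DH5alpha carrying the helper. Every batch here contains only wild-type CC4, which packages well after superinfection, so no change of host is called for.

Each batch will be cleared of cells, titered on day zero and divided between the two temperatures. At every time point, duplicate dilution series will be used to infect freshly grown TG1, with uninfected cells plated as a control. Titer will be calculated as colonies multiplied by the dilution factor and divided by the volume of diluted phage represented on the plate.

Each titer will be expressed as the log10 ratio to its own batch's starting value and plotted against time. The batch will be the unit of replication, with duplicate series averaged. We will report the paired difference between temperatures at week eight, with its confidence interval, and store future stocks under the condition that retains more infectivity.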